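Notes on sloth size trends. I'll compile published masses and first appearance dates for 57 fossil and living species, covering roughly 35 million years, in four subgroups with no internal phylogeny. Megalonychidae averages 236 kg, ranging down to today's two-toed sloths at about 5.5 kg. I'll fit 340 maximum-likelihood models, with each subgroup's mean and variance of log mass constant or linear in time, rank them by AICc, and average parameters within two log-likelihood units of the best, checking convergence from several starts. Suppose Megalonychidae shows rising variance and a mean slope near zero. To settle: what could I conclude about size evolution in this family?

The steps that look like bookkeeping deserve the closest look here, because AICc and convergence checks only assess fits to the data as you have arranged them.

Assigning the family label also declares that its members sample one evolving size distribution. Two-toed sloths were traditionally placed in Megalonychidae, but molecular evidence puts them with the mylodontoids, and places the Caribbean sloths on a separate early branch. Your group therefore mixes lineages, and with no internal phylogeny, differences between them can appear as diversification within one family.

Entering the living species also places extreme values at the end of the time axis, where they have the most leverage. At 5.5 kg, they are about 43 times below your average, or 3.8 natural log units, although the gap from the mean log mass will be smaller. As a rough illustration, two species lying three log units low among eight late species lower that interval's mean by 0.75 and add about 1.7 to its variance. That is enough to hide a doubling in typical mass and produce your rising variance at once.

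Using first appearances also imports a preservation filter. Small tree dwellers in tropical forests rarely fossilise, so their lineages enter your data at or near the present even if they have been small for millions of years. Small island forms from young cave deposits have a similar effect. Both make the early size range look too narrow.

You could conclude that sampled sizes in the traditional grouping widen through time, but not that Megalonychidae evolved without a directional trend. The flat mean and rising variance probably owe much to those late, small species, and may conceal an increase among mainland ground sloths. Refit without Choloepus, then without any Caribbean forms, and under the molecular grouping. If a positive slope emerges, the pooling masked it. Only if the original pattern survives would I read it as diversification in size without a detectable trend.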